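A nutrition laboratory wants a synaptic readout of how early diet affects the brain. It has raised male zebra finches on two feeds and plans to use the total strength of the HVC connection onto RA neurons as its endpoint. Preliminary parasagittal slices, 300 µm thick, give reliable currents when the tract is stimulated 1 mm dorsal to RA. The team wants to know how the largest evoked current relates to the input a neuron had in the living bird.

Suppose a neuron receives N fibers, each contributing a mean current q. If a fraction f remains connected to the stimulation site, linear summation gives Imax = fNq. Thus Imax/q is only a lower bound on N, and a difference in f could pass for a dietary effect.

Geometry constrains f. A straight axon inclined at θ to the slice moves L tan θ in depth over an in-plane distance L. It therefore exits a slice of thickness t within t/tan θ. For 300 µm and a 26° mismatch, that is about 600 µm, short of the electrode. Having both nuclei equally far from the midline does not make θ zero along the route.

To raise f, align the cut with the fibers. Fix each hemisphere by its medial surface to a slope of about 26°, dorsal edge downhill.

That value is a lightly supported starting point, but the equation supplies a test. With q unchanged, larger Imax implies larger f. Compare flat and tilted hemispheres from pilot birds, then adopt the better plane for both diets.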